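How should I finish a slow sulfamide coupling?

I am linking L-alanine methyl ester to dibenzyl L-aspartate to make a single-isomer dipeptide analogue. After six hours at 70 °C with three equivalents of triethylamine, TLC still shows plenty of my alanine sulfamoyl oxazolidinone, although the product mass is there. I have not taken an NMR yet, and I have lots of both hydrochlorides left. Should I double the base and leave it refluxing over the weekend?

Take the base out of the hot step, which means starting again through the sulfamoyl chloride. Both your partners have acidic hydrogens at their stereocentres, and cooking them with amine can give diastereomers even under literature conditions. Complete scrambling would turn about half your product into the wrong diastereomer, with no change in mass and possibly none on TLC.

Put the alanine hydrochloride in acetonitrile at roughly 2 M with 3.3 equivalents of sulfuryl chloride and nothing else. Lead the acidic gases into a trap and heat for 24 hours, anywhere from 60 °C to reflux. Strip it down, give the residue an hour's stirring in ether, filter, and evaporate the filtrate.

Use that material directly, at around 0.14 M in dichloromethane, with 1.1 equivalents of your aspartate hydrochloride. Get the flask ice-cold before any triethylamine goes in. You can start with 1.3 equivalents, but mopping up all the acid takes about 2.1, so cool it again and add more if progress stops. Allow just 30 minutes at room temperature, wash with 1 M hydrochloric acid and then brine, and run a column.

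Take spectra before and after purification, and look at your current batch too. In that one especially, be ready for α, β and carbonyl carbons appearing as close pairs, though not all will split. Don't write those off as dirt. Get the ratio from separated methoxy or NH signals, or by HPLC, and add some product made from D-alanine ester to verify that the isomers really resolve. LC-MS will flag symmetrical byproducts, while ee needs a chiral column.

In fairness, the warning comes from a single lab and deprotonation is only the likely explanation, so trust your own ratios for either route. If you later move to electron-rich aromatic or sulfur-containing side chains, try a little first, because sulfuryl chloride can attack them.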